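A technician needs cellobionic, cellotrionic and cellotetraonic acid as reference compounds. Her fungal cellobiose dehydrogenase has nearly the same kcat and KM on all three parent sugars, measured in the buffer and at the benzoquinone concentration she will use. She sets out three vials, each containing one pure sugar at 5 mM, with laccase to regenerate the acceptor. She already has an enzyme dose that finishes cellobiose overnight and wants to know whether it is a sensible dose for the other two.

**Question 1. When can similar kinetic constants give a misleading picture of oligosaccharide conversion?**

They can mislead when several chain lengths share one reaction. A dehydrogenase may then favor the longer chains more than its single-substrate kcat/KM values predict. Evidence for this is limited and the cause is unknown, so the preference in a mixture is established by following every sugar and its acid during partial conversion.

**Question 2. Does that concern apply to these preparations?**

It does not, because each vial holds one pure sugar and no other chain length competes for the enzyme. Her constants were also measured one sugar at a time, with matching buffer and acceptor. A mixture experiment would tell her nothing she needs for this job.

**Question 3. How should she proceed?**

She should use the ordinary rate equation, v = kcat[E][S]/(KM + [S]). Similar constants at equal sugar and enzyme concentrations give similar starting rates, so the cellobiose dose is sensible for all three vials. She can incubate them overnight and confirm completion, as for any reference compound.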